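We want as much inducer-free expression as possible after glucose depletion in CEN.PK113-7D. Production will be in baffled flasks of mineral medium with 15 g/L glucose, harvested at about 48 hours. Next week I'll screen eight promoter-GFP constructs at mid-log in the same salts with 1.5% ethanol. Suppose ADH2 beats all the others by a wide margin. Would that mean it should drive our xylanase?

The usual approach is to screen on the late-phase carbon source, but fresh ethanol can pick the wrong promoter for your batch. In CEN.PK in minimal medium, ADH2 is strong there and roughly 30-fold weaker when cells consume their own ethanol after glucose. Its win would not predict a good harvest.

Choose from a GFP time course in your production flasks, with glucose and ethanol measurements to locate the shift. Put SSA1 and HXT7 ahead of ADH2, accepting some SSA1 expression on glucose. For 48 hours, start with SSA1 and confirm with xylanase activity.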